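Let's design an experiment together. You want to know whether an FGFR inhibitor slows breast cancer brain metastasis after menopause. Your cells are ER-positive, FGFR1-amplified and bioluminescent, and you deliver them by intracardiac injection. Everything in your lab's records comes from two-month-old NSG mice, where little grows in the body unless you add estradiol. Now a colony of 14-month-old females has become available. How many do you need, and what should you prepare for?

Most of us would look up the young mice that got no estradiol and predict a nearly clean body. That prediction can fail badly. A mouse over a year old can support these metastases inside and outside the brain with no supplement, even with her ovaries removed. The estrogen requirement in your records describes those cells in a young host.

So, above all, prepare for systemic disease in most or all of your old mice. Quantify head and body separately, and write humane endpoints for body burden. You'll need several months, since brain lesions advance more slowly than in young supplemented animals, and disease elsewhere may force you to stop first.

Next, separate age from hormones with four groups: young ovariectomized mice with estradiol, the same without it, old mice with ovaries, and old mice without them.

Now the numbers, always using rates from the matching age. Divide the affected survivors you want by the product of survival and incidence among survivors. Expect to lose about a third to old age. Assuming survival of 0.65 and incidence of 0.8, ten affected survivors takes 20 mice on average, or 25 for 90% assurance. Refine those rates in a pilot, and check there that old animals tolerate your inhibitor.

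Test the mechanism in each host, too. FGFR1 can seem to matter only in the brain in young supplemented mice, yet matter in the body as well in old ones.

Then verify your images. Signal should climb over time above a tumor-free mouse's background. Count parenchymal lesions blind in spaced brain sections, and examine organs ex vivo to locate the body signal.

Finally, this picture rests mainly on one line, and age won't make every line metastasize, so pilot yours. We don't know why aging permits the growth. Other tissues still make estrogen after ovariectomy, so don't claim complete estrogen independence.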